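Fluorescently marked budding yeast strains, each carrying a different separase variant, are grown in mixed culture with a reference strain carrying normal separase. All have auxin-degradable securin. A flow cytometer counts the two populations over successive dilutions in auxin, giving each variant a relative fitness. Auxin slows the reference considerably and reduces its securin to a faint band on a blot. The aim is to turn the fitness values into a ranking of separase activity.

The faint band matters, because these cells are not securin nulls. Remaining securin may activate separase while failing to contain it.

Fitness peaks at intermediate separase activity. For small changes, therefore, fitness change ≈ slope × activity change. Equating fitter with more active assumes a positive slope, but partial depletion can push cells past the peak.

Find the sign by imposing a known increase: compete reference cells carrying centromeric wild-type ESP1 against empty-vector cells in auxin. If the extra copy loses, the slope is negative, so fitter variants are less active and less fit variants are more active. A win invalidates that rule, and a tie leaves the sign unknown.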